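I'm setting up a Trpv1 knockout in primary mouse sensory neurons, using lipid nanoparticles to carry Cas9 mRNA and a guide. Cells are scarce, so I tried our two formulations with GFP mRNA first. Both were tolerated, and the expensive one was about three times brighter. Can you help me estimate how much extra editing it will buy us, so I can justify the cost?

An estimate from brightness could get even the winner wrong. Delivery depends on cargo, and particles severalfold better with short GFP mRNA can be worse with long Cas9 mRNA plus guide. Evidence is limited, so check in your mouse neurons.

Load both formulations with Cas9 mRNA and the same modified guide, 1:1 by mass. Treat at least three wells each at two matched doses, and sequence after about two weeks. Base your justification on the ratio of mean indel fractions and on viability, confirmed with fresh particles and cultures.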